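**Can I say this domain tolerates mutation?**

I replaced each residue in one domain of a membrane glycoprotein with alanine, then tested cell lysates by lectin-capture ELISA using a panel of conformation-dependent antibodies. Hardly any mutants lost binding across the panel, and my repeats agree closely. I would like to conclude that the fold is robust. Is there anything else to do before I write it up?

**Best answer:** Yes, run that panel on cells, especially for the mutants that look fine. How many mutants appear misfolded can depend heavily on antigen presentation. Detergent and lectin may alter what antibodies can reach or which molecules you sample, and repeating the ELISA would reproduce that bias.

Use flow cytometry of fixed, permeabilized cells, with both assays titrated into their linear ranges. If you cannot test everything, include ELISA-positive mutants at buried and conserved positions. Express each signal as 100 × (mutant − mock)/(wild type − mock). Leave out anything under roughly 40% expression by tag or linear epitope. Then apply one rule to both datasets: suspect global misfolding when all conformational antibodies, spanning several independent sites, are under 50%.

Retention in both formats supports tolerance. Reproducible disagreement calls for another readout, such as trafficking or signaling, although lost function need not mean a lost fold.

Large discrepancies are not widely documented, so only this comparison will tell you about your domain. Without it, report retained binding after solubilization and capture, and leave robustness undecided.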